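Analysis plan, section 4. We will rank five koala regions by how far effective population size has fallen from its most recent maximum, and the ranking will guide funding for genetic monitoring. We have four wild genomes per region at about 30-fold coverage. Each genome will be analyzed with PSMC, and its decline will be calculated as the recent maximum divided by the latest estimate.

A spurious peak would inflate this ratio. Splitting PSMC's first interval removes single-interval spikes from some koala genomes but creates them in others. We will therefore overlay three runs per genome, changing only `-p`: `"4+25*2+4+6"` (default), `"2+2+25*2+4+6"` and `"1+1+1+1+25*2+4+6"`. Where they disagree, we will take the least spiky curve, a practical rule without proven gains in accuracy, and report all three. Peaks that come and go will never serve as maxima. Persistent spikes will prompt data checks and require independent support. We will rank regions only on differences that also hold under one shared pattern.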